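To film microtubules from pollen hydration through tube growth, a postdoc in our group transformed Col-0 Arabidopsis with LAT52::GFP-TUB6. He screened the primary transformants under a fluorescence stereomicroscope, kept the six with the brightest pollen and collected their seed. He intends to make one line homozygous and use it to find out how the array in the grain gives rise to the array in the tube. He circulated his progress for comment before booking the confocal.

Most people would start with tagged tubulin, as he did, because it works in somatic cells. In Arabidopsis grains, however, it mostly gives a diffuse glow where antibodies reveal arrays. Bright pollen therefore says little about whether he will see filaments. Pollen-expressed isoforms under native promoters in their own mutants have the same problem, and EB1 fusions stay cytoplasmic or enter the vegetative nucleus.

The change that matters is to use the MAP4 microtubule-binding domain (MBD), which labels both grains and tubes.

1. He should build LAT52::mCherry-MBD in pCAMBIA1300, with mCherry at the N-terminus, and transform wild-type plants. The domain's source needs verifying before he orders it, because the pollen marker was described as Arabidopsis-derived although conventional MAP4 is mammalian.
2. He should select a moderately fluorescent line with filaments at both stages and make it homozygous. Keeping the brightest plants invites bundling.
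3. He should compare grains and tubes with wild-type pollen stained with anti-β-tubulin, discarding lines with excess bundles.
4. He should confirm normal germination, tube growth rate and fertility, as expected at moderate expression. These cannot replace staining, because tubes grow almost normally without microtubules.
5. He should check that filaments vanish after about 15 minutes in 1.5 μM oryzalin.
6. He should start recording dry grains in a humid dish, then add germination medium containing 0.5% agarose.

Diffuse signal is normal while the grains are dry. Faint filaments should appear around the vegetative nucleus and sperm cells within a minute or two of wetting, later form a cage, and enter the tube when it is roughly 6.5 μm long.

The evidence is qualitative and other labs report mixed results, so he should examine his existing plants beside the new line. MBD may also favour some microtubules or subtly alter their dynamics.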